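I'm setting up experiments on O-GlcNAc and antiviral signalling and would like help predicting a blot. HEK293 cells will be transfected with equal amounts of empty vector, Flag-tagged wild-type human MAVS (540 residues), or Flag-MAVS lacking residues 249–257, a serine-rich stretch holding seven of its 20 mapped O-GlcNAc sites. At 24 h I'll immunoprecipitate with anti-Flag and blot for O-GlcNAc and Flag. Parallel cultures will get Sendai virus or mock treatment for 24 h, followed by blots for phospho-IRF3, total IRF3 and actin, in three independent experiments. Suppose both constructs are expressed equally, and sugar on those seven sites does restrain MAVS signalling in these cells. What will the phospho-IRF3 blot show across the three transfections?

If this experiment misled you despite good Flag, actin and total IRF3 blots, I would look first at the deletion, since none of those controls can distinguish lost sugar from altered protein structure. However, residues 249–257 lie in the long, largely disordered linker, well away from the N-terminal CARD, the known TRAF-binding motifs, the IRF3 docking site near residue 442 and the C-terminal membrane anchor. Losing nine residues there is unlikely to disturb folding or spacing enough to cancel the effect you have assumed.

The other hidden step would be saturation. Overexpressed MAVS signals without virus, and Sendai also acts through endogenous MAVS, so both constructs could approach the same ceiling. Hiding the difference would require wild type to drive nearly maximal phosphorylation already. Some compression is plausible, but your mock lanes give you a second comparison, and a lower plasmid dose would resolve it if needed.

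I would therefore expect phospho-IRF3 after Sendai infection to be strongest with the deletion mutant, intermediate with wild-type MAVS and weakest, though clearly induced, with empty vector. In mock cultures, empty vector should be nearly blank, while both MAVS constructs will probably give some signal, again favouring the mutant. Actin should be even and total IRF3 broadly similar, perhaps with an upward shift or some loss in strongly activated lanes. The immunoprecipitated mutant should show reduced but still detectable O-GlcNAc relative to Flag, because 13 mapped sites remain.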